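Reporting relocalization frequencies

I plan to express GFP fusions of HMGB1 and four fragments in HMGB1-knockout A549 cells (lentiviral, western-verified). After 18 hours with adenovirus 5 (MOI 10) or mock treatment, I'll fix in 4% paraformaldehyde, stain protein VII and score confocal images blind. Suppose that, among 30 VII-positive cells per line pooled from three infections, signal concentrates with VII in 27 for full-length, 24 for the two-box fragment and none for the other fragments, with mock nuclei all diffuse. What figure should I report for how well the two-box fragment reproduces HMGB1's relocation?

I'll start with what was counted: 24 of 30 infected cells is 80% for the two-box fragment, against 27 of 30, or 90%, for full-length. Scoring only VII-positive cells removes differences in infection rate from the denominator, and the knockout background means endogenous HMGB1 cannot recruit or compete with the fragment.

I wonder first whether fixation could create the pattern. HMGB1 is very mobile, and paraformaldehyde can distort its apparent association with chromatin. To explain these counts, though, fixation would have to concentrate two constructs with VII in most cells while leaving three others and every mock nucleus without that pattern. The more usual problem is failure to capture transient binding, which might hide weak recruitment of the negative fragments but would hardly produce 24 positives. Those negative fragments also argue against bleed-through or GFP simply accumulating at VII sites.

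Next I ask how much a yes-or-no score can say about how well the fragment works. A cell with modest enrichment counts the same as one with nearly complete relocation, so the ratio of 24 to 27, about 89%, describes relative frequency only. That suits a report of frequencies, although a claim about strength would need intensity measurements. The gap itself is just three cells, with a rough 95% interval running from 28 points lower to 9 points higher, so I can establish neither a deficit nor equivalence.

I would report that the two-box fragment relocalized with protein VII in 80% of VII-positive cells (24/30, Wilson 95% interval about 63–90%), compared with 90% for full-length (27/30, about 74–97%) and 0/30 for each other fragment, with mock nuclei diffuse. I'd note that the cells were pooled from three infections and that the intervals treat them as independent. My reading is that the two-box fragment is sufficient for relocation in most infected cells.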